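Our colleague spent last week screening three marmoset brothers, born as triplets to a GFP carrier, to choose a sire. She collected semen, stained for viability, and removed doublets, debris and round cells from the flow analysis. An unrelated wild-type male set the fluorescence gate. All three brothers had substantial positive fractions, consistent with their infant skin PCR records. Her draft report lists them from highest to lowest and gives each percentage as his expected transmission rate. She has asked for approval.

Establish each brother's genotype by PCR on sperm and blood-depleted fibroblasts before approving any pairing. Prepare the fibroblasts by growing them from skin, freezing and thawing them, and culturing for five more days or longer. Include a host-gene reaction and known positive and negative DNA. Confirm depletion by the absence of SRY in identically treated cultures from females born with brothers.

The agreement with the infant records is less reassuring than it seems. Triplets share blood stem cells in the womb, and untreated skin contains their descendants. A non-carrier can also have around a third of his sperm pass a well-set fluorescence gate. How often this happens is unknown, and protein transfer from sibling-derived immune cells is only a proposed explanation.

The ranking should go too. Developing sperm in carriers share protein, so glowing sperm need not contain the gene.

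Approve brothers with two positive results, expect no transmission from those with two negatives, and resolve doubtful results using purified sperm. Then forecast 50% for a single inherited hemizygous insertion.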